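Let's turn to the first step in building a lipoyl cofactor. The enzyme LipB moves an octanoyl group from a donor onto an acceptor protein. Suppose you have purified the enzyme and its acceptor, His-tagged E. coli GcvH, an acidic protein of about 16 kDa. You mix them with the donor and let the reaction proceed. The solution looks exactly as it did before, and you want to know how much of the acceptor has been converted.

What catches a protein chemist's attention is that the acceptor is both small and acidic. Such proteins bind SDS poorly, so the rule you learned, that position on a gel reports mass, becomes unreliable. By that rule, adding 126 Da would nudge the band upward by too little to see. In fact, octanoyl-GcvH forms its own band below the unmodified protein. Is that due to detergent binding, charge or shape? We don't know for certain.

So stop your samples in SDS loading buffer and load an everyday 12% SDS gel, which separates this pair more clearly than a 12% native gel. Include apo protein, a reaction without enzyme, and a mixture of apo protein and product to show that your run resolves them. Now divide the intensity of the bottom GcvH band by the sum of both. That estimates conversion, and known mixtures will tell you how accurate the estimate is.

If you change the acceptor or the acyl chain, you may get a different result, so try modified and unmodified standards on both kinds of gel first.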